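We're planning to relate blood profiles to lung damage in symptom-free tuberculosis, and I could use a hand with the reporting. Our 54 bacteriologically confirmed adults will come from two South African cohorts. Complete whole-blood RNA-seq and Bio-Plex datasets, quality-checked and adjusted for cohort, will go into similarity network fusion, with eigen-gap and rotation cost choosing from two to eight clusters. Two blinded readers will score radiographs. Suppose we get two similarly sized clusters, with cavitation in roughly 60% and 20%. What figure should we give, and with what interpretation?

Report a difference in cavitation prevalence of about 40 percentage points, with a 95% confidence interval of roughly 15 to 60, assuming about 27 people per cluster. That is approximately a threefold prevalence. Give the actual counts too, and interpret it as evidence that blood profiles are associated with lung damage in symptom-free tuberculosis.

With 54 people and thousands of variables, some cluster assignments could change in another sample. Could that produce your result? The algorithm never sees the radiographs, the readers are blinded, and the number of clusters is chosen without reference to cavitation. An arbitrary split would therefore tend to give similar cavitation rates, and randomly misplacing borderline people would generally weaken a real contrast. Counts near 16 of 27 versus 5 of 27 give a Fisher's exact p of roughly 0.005, so the association stands.

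Describe the clusters as two blood-profile groups in this sample, one with substantially more cavitation. That wording holds whether they represent distinct subtypes or the two halves of a severity gradient.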